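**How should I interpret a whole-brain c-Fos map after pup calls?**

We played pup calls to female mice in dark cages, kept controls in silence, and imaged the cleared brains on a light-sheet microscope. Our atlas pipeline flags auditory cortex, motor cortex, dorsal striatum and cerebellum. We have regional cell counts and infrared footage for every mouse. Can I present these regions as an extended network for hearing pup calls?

**Best answer:** Not yet. Calls can send mice searching, and movement itself induces c-Fos. Score the footage blind, including the preceding hour, and apply one stillness cutoff, derived from resting controls, to both groups. Call regions hearing-responsive only where awake, still listeners exceed awake, still controls. Analyze movers separately and report exclusions. To retain n mice, test about n/p, estimating the still fraction p from your footage. Regression won't rescue you unless the groups overlap in movement. Keep everyone together only if you mean to map the whole response, searching included.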